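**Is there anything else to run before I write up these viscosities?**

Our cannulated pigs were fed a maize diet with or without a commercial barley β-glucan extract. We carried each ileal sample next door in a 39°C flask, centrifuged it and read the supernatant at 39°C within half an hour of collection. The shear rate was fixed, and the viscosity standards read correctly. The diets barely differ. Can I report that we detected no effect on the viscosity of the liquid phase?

**Best answer:** Yes, you can report the readings as they stand.

The time to distrust a flat β-glucan result is when the digesta has been frozen and thawed. That handling can hide almost all the thickening, probably by clumping the polymer. For such material, you would measure portions with and without 10 minutes at 80°C, controls included.

Your samples went from pig to viscometer within half an hour, so they were never frozen and there is no freezing loss to recover. Fresh, unheated digesta read at body temperature is the preferred material for your question. Heating would take it further from its state in the gut and can raise even control readings.

Go ahead with your ordinary comparison of diets, accounting for any repeated samples from the same pig. Give the estimated difference with its confidence interval, so readers can see how large an effect remains plausible. State the temperature, shear rate and time since collection. Keep the conclusion to this extract and dose, and mention that supernatant readings leave out any thickening by insoluble particles.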